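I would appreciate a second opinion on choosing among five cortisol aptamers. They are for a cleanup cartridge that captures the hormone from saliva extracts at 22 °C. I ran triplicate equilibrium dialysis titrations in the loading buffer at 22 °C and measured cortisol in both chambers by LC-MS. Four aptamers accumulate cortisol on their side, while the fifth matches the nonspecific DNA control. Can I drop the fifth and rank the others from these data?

Yes, you can. A flat response is ambiguous on sensors that report refolding, such as aptamer transistors, where temperature can silence or reverse the signal while binding continues. Your LC-MS measurement counts cortisol directly, whatever shape the DNA takes, so the fifth aptamer really shows no detectable binding under your loading conditions.

Subtract the free-side concentration from the aptamer-side total to obtain bound cortisol, and correct for the control. Fit B = Bmax·c/(KD + c), with c the free concentration. Take the tightest binders forward and check their recovery on the cartridge.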